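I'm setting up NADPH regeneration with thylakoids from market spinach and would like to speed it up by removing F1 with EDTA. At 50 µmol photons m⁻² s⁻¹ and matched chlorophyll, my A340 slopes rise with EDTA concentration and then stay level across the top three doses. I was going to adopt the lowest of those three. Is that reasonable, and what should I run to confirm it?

Yes, that is reasonable. A plateau like this can mislead with cyanobacterial membranes in dim light, because EDTA removes their phycobilisome antennae along with F1, and the lost light capture masks the benefit of uncoupling. Your membranes come from spinach, which has no phycobilisomes. Its antennae are chlorophyll proteins embedded in the membrane, and they stay there during an EDTA wash. You have nothing to add back and can read the titration in the ordinary way.

1. Divide a fresh preparation into equal portions, keeping them cold and shaded. Include an EDTA-free control, your candidate dose, and a dose on either side of it.
2. Treat them in the same low-salt buffer, at the same chlorophyll concentration and for the same time as before, since these conditions affect F1 release.
3. Pellet the membranes and discard the supernatant, which holds the released F1. Wash, resuspend in your magnesium-containing assay buffer, and measure chlorophyll again to correct for handling losses.
4. Assay equal chlorophyll under your usual lamp, holding ferredoxin, ferredoxin-NADP⁺ reductase, NADP⁺ and temperature constant. Subtract the dark slope from each initial A340 slope. For a 1 cm path, divide the change per minute by 6.22 to get mM NADPH per minute.
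5. Run untreated membranes with 2 mM ADP and phosphate, with and without an uncoupler such as FCCP. Titrate the uncoupler in the low micromolar range, because an excess can inhibit electron transport.
6. Adopt the lowest EDTA dose that sits reliably on the plateau and approaches the chemically uncoupled rate. Repeat with another batch of leaves, since market spinach varies.

If the plateau lies well below that benchmark, add uncoupler to the EDTA-treated sample. A further rise means that some coupling remains, whereas no rise points to damage during treatment. If the rates agree, go ahead with the dose you picked.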